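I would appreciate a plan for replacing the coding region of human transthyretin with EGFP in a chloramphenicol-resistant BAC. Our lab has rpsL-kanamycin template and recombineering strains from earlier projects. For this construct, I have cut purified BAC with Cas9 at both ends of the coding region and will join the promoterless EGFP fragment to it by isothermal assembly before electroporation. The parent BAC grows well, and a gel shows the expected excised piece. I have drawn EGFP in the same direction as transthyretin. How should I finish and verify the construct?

A hasty answer would see a transthyretin BAC and tell you to reverse the insert, leaving you with a reporter that the gene's promoter cannot express. Reversal at this locus applies to a temporary rpsL-kanamycin cassette, whose orientation can decide whether the intermediate is stable in E. coli. You are joining the final construct in a tube, so no such intermediate ever has to grow. Keep your drawing and proceed normally.

1. Map the exact cut ends. Amplify EGFP with a proofreading polymerase, adding about 40 bases of overlap to each end. Restore any wanted bases that the cuts removed, and place the EGFP start codon where the native one was.
2. Remove template plasmid from the PCR product with DpnI, and purify the fragment.
3. Remove Cas9 from the cut BAC, since it can stay bound to the ends. Use wide-bore tips and avoid vortexing, because large DNA shears easily.
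4. Assemble the BAC with a molar excess of insert, following the reagent's instructions. Include a reaction without insert to show the background from uncut or reclosed BAC.
5. Desalt by drop dialysis, electroporate into a BAC host such as DH10B, and select on chloramphenicol.
6. Screen colonies by PCR across both junctions, pairing an EGFP primer with a genomic primer outside the overlap. Also check that the removed region is absent.
7. Streak positives to single colonies, regrow them, and compare their restriction patterns with the parent's by pulsed-field electrophoresis. Only fragments spanning the replacement should change.
8. Sequence EGFP and both junctions, then freeze a verified clone.

If you get few colonies, check DNA integrity and electroporation efficiency. If most are parental, improve the Cas9 digestion. You need only the one insert orientation you have drawn.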